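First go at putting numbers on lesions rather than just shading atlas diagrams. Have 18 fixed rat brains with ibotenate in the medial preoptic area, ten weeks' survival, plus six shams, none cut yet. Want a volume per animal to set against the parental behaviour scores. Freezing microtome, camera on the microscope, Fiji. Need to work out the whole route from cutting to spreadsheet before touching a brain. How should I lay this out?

I'd measure surviving medial preoptic tissue and subtract it from the sham average. After ten weeks, ibotenate lesions have collapsed and the third ventricle has often widened, so tracing only the visible scar underestimates the loss.

- Sink the brains in 30% sucrose, code them, and nick one side of the cortex to mark left from right. Take one sham through the whole process first, ideally with a spare lesioned brain.
- Cut 40 µm coronal sections at a consistent angle, from about 0.6 mm in front of bregma to 1.8 mm behind. Collect four series in rotation, logging lost sections, and keep spares in cryoprotectant at −20°C.
- Stain one randomly chosen series for NeuN to measure from, and the next with cresyl violet for landmarks, with shams in every batch. Cresyl violet also stains glia, so low-power tracing can miss much of the neuronal loss, especially in older lesions. This doesn't hold everywhere, so compare the two stains in your first few brains. If NeuN fails in long-fixed tissue, use cresyl violet but confirm every border at high magnification, where you can distinguish neurons from glia.
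- Photograph with a 2× or 4× objective at fixed settings, and calibrate Fiji with a stage micrometer.
- Define the region on the shams using the anterior commissure, optic chiasm and ventricle wall, and write down its lateral and rostrocaudal limits. Trace the neuron-containing tissue on each side, excluding the ventricle, and trace the neuron-free zone separately, including any gliosis. Check doubtful borders at 10× and save every outline in the ROI Manager.
- Give the spreadsheet one row per section per side, with columns for rat, section number, atlas level, side, surviving area, lesion area and damage to neighbouring structures.

Volume in mm³ is the summed area in mm² multiplied by 0.16 mm, your section spacing. For a lost section, average its neighbours. A second sheet then holds each rat's left, right and total volumes and percentage loss relative to shams.

Retrace four brains blind, aiming for agreement within about 10%, before decoding. Correlate with behaviour within the 18 lesioned rats, since including shams can create a correlation from the group difference alone. Look at the less damaged side too, because unilateral sparing can preserve parental behaviour.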